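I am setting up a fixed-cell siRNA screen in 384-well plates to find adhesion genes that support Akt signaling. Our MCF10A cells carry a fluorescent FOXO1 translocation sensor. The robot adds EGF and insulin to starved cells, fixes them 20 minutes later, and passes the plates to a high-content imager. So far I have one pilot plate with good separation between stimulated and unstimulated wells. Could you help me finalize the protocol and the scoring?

For roughly an hour after starved MCF10A cells receive EGF and insulin, nuclear export of this kind of sensor is only partly due to Akt. Other kinases probably contribute, although their identity is unconfirmed. A knockdown that silences Akt could therefore still look responsive at 20 minutes, and you would miss it. Your most important change is to fix later.

1. Prepare a timing plate with unstimulated wells and three stimulated groups, pretreated with vehicle, MK2206 or ipatasertib. Titrate each drug to its lowest fully effective dose, using PRAS40 phosphorylation as an independent guide.

2. Fix replicate wells just before stimulation and at 20, 40, 60, 90, 120, 240 and 360 minutes.

3. Find each group's median cytoplasmic-to-nuclear ratio, R, and subtract its prestimulation value to get ΔR. For each drug and time, calculate f = ΔR with inhibitor / ΔR with vehicle. Expect inhibited wells to rise at first and then fall back, even when the drugs are working.

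4. Choose a fixation time within the stretch where f stays near zero for both drugs. Two hours is a sensible provisional choice. The one-hour boundary rests on a single reporter design, cell line and stimulus, so let your timing plate decide.

5. Confirm that inhibited wells read near or below unstimulated wells at that time, and that adding inhibitor during the plateau lowers R. If stimulated cells crowd against a ceiling, reduce the growth factor dose and recheck the timing.

6. Run the screen with these controls on every plate. Exclude rounded and mitotic cells, whose shape distorts R. Fixed cells have no individual baselines, so score each siRNA as its median stimulated R minus the median in matched unstimulated wells.

That subtraction would not rescue the 20-minute protocol, because the extra export appears only upon stimulation. If you need that early time, stain for phosphorylated Akt or PRAS40.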